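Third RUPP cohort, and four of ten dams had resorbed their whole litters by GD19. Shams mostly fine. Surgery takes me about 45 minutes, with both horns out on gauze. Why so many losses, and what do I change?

My best bet is that 45 minutes of cooling, drying and handling is pushing already ischaemic litters over the edge. Shams can tolerate that exposure because their blood supply is intact. RUPP causes some total resorptions anyway, but four in ten is worth fixing.

- Change the exposure first. Leave the horns inside, pack them aside with warm, wet gauze to reach the aorta, and lift out only each ovarian end briefly. Hold rectal temperature at 37°C, give warm saline, and rehearse on cadavers towards 20 to 25 minutes.
- The clips may also be too tight. Even a correct aortic clip nearly stops flow on placement, leaving little margin. Check each with feeler gauges (0.203 mm aortic, 0.100 mm ovarian), because reused silver deforms. Heavier dams get a tighter relative constriction, so keep weights consistent.
- Placement or timing may be off. Check at necropsy for twisted clips or trapped veins, and confirm whether your supplier calls the plug day 0 or 1.

Your records may separate these quickly. Losses in the longest operations suggest exposure, whereas losses in heavier dams or those with weak hindlimbs suggest the aortic clip. Count implantation sites to confirm each dam was pregnant.

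Try the new handling in five or six dams with the gaps unchanged. If losses persist, widen the aortic gap, though 0.25 mm is probably still severe. For a moderate restriction, start near 0.43 mm and adjust using a distal flow probe. That departs from conventional RUPP, so confirm that hypertension remains. Report total resorptions, but exclude them from the main analysis.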